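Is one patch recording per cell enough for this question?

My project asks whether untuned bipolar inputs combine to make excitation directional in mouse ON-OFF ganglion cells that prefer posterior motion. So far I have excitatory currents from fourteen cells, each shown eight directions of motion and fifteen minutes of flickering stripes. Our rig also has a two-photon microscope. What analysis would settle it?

Best answer: People usually look for space-time tilt in the current, but pooling conceals each input's shape. Simulations suggest that size, orientation or surround differences can nearly match kinetic differences in producing selectivity, with no telltale tilt. Their prevalence is unknown.

Make single-terminal glutamate imaging your main experiment. Using stripes at multiple angles, estimate each terminal's kinetics, width, orientation and surround, and regress them on position along the preferred axis. Confirm that the summed fits predict fresh motion trials, then equalize each property separately to measure its contribution.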